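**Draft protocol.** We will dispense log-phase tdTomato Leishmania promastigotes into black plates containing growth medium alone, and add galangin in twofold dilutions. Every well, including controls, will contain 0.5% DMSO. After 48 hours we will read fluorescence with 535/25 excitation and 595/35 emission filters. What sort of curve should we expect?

**Comments.** Solvent toxicity is the usual objection, but equal DMSO throughout accounts for it.

The compound will also be present when the light is measured, and anything that shines in a reporter's channel is added to its total. An enzyme-activated imaging probe left on tissue, for instance, glows even while intact and is scored as activated.

Galangin causes such trouble in infected macrophages, where background from about 30 µM hides inhibition despite washing and blanks, and the IC50 must come from stained amastigote counts. That probably depends on compound held by host cells. Your wells have none, and fluorescence works for galangin against free promastigotes. Expect signal to fall as growth is inhibited, and proceed as drafted.

1. Subtract your ordinary blank.
2. Calculate inhibition as 100 × (1 − treated signal/vehicle signal).
3. Fit the IC50 from doses that bracket 50%, and report it as a promastigote value.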